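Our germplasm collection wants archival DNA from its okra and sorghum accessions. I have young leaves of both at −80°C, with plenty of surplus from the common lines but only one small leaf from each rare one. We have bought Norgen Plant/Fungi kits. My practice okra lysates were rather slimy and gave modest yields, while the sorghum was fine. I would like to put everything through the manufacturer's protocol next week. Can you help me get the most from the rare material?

Choose the lysis temperature separately for the two crops. Keep 65°C for sorghum, but try room temperature for okra before you touch a rare leaf.

This kit uses CTAB, and its heating step can lower DNA recovery from young eudicot crop leaves. One possible reason is that heat dissolves more mucilage, which then obstructs binding to silica. Slimy okra is therefore a good candidate. Responsive crops commonly gain about 50 percent without heat, and sometimes much more, whereas a grass may lose about a quarter. Okra itself is untested, the evidence for grasses is slight, and the mechanism is unconfirmed, so let your surplus tissue decide.

1. Prepare about ten finely ground, frozen okra powders. Weigh two matching portions from each, neither exceeding 100 mg.
2. Give every portion 500 µL Lysis Buffer L and 1 µL RNase A, followed by 20 seconds of vortexing.
3. Incubate the partners for 10 minutes, one at 65°C and one near 25°C, with two or three inversions. A chilly bench can precipitate CTAB.
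4. Add 100 µL Binding Buffer I, mix, and place on ice for 5 minutes.
5. Pass the lysates through the filter columns for 2 minutes at 20,000 × g and complete the manufacturer's procedure.
6. Quantify with a fluorometer. Take ln(unheated yield / heated yield) for each pair, average those values, and exponentiate to obtain the fold change. Assess the pairs with a Wilcoxon signed-rank test.
7. Confirm a sharp high-molecular-weight band and aim for A260/A230 of about 2.0–2.2.

Adopt unheated lysis for the rare okra if it recovers more DNA of equal or better quality. If you also compare temperatures in sorghum, keep its analysis apart, because opposite responses can cancel out. Set each archive dilution from that tube's measured concentration.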